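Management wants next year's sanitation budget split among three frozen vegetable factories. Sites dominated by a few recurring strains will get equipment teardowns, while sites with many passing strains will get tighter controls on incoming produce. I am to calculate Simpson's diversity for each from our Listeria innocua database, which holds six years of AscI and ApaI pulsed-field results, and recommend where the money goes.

Most people would export the complete two-enzyme types and calculate from those. But ApaI can fail across a whole L. innocua clone, and losing a dominant resident would make a colonized factory look diverse, costing it the teardown. I will rebuild the counts from every good AscI profile. Where ApaI fails again on a fresh plug that AscI cuts, beside a working ApaI control, I will count the isolate under its AscI pattern plus "ApaI non-typeable". Only then will I calculate diversity, noting which groups depend on one enzyme.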